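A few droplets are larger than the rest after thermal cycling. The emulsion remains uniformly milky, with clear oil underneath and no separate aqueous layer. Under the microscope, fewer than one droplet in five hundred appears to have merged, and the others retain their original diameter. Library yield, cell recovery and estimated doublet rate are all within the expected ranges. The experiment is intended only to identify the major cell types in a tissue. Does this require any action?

No, this needs no action. A few larger droplets are common after thermal cycling, and fewer than one merger in five hundred is negligible for identifying major cell types. A uniformly milky emulsion with no aqueous layer has held up, and your yield, recovery and doublet rate agree.

Carry on with the analysis using your usual doublet filtering, and keep the same protocol for the next run.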